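**Following up Giardia typing in livestock**

It is easy to assume that a phage genome ends where sequencing reads pile up and coverage changes abruptly. With Ion Torrent data, both signs can lie inside the true end. Nobody knows why terminal DNA is missed, but the signs come from one library and move together.

Likewise, a fluorescent reporter can overlap perfectly with antibody staining for the protein it should track, simply because it retains a fragment that the antibody binds. The overlap appears even in the wrong cells. Each apparent confirmation inherits the fault it was supposed to catch.

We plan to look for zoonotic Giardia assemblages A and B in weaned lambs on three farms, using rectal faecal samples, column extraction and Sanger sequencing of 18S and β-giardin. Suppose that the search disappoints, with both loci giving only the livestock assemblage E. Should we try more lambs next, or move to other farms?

Both options treat two similar assays as separate witnesses. If one weakness affects both, further sampling reproduces it.

Here the loci correspond to the two signs of the genome end, and a poorly amplified assemblage to the missing terminal DNA. As with the reporter, perfect agreement could accompany a wrong answer, and we might dismiss farms that have zoonotic carriers. Unlike the library, however, our extracts may still hold what was missed, so change the primers first.

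In cats and dogs, 18S and β-giardin both often miss B, probably through preferential amplification, and their agreement does not exclude co-infection. In lambs this is a suspicion to test:

1. Run each assay on known mixtures of E with minority A or B. A suitable panel should reveal both.
2. Test all existing extracts at glutamate dehydrogenase, adding assemblage-specific PCRs if needed.
3. Count reliable A or B at any locus, repeating surprises.
4. Leave E-only samples undetermined until assays able to reveal A and B in mixtures have worked.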